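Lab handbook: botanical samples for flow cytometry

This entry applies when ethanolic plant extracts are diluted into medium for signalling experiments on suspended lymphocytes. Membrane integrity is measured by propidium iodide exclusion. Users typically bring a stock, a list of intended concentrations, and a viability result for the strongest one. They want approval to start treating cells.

1. Stain cells across twofold dilutions covering every intended concentration and extending eightfold lower. A precipitating top dose may spare membranes that weaker doses damage.
2. Match ethanol and include vehicle and permeabilized controls, so tubes are comparable.
3. Compare cell-free absorbance before and after gentle spinning. Increasing percentage loss with dose signals precipitation.
4. Approve only tested concentrations below the first showing damage, regardless of MTT results, because metabolism can outlast membrane integrity.
5. Repeat for each extract. The evidence is thin and comes from enzyme leakage, and some extracts will respond monotonically.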